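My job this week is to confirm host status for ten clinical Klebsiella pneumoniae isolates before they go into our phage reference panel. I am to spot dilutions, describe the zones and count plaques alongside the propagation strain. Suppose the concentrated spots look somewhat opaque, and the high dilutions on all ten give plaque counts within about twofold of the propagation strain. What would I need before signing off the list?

Opacity makes me think of the clinical K. pneumoniae isolates that give a zone without any plaques, some of which amplify phage in broth. Those need a liquid test before their host status can be assigned. Here, though, all ten would have plaques in nearly the reference numbers, which already shows that the bulk stock replicates. Cloudiness in the concentrated spots does not undo that. I will divide each isolate's titre by the propagation-strain titre, record that efficiency of plating, and sign off all ten as hosts from the plates.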